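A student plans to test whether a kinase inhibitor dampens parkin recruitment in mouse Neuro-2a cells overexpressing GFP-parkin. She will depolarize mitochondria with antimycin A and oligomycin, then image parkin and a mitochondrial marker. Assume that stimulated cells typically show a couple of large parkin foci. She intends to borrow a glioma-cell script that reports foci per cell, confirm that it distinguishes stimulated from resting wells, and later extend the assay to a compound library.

**1. The usual approach is to count foci and validate the count on two controls, which leaves intermediate responses unchecked. Why does that matter here?**

A score can distinguish no recruitment from full recruitment and still be poor at detecting a partial decrease. In SH-SY5Y cells overexpressing tagged parkin, mean counts respond to CCCP but can miss partial inhibition by kenpaullone, while intensity and area detect it. Her line, stimulus and compound differ, but with so few foci she should anticipate the same weakness and test for it.

**2. How might a real decrease escape the count?**

The stronger candidate is that a large focus loses size and brightness yet still registers as one object. A less favoured possibility is that counts simply fluctuate more, burying a modest change.

**3. What should she do before screening?**

First, she should segment cells and foci, checking that the borrowed size filter does not discard big clusters.

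Second, she should export three values per cell: the number of foci, their summed area, and their mean fluorescence divided by the mean fluorescence of the cytoplasm outside them. Cells without foci contribute zero count and zero area. Their ratio is undefined, so she should also report their percentage.

Third, she should inspect the mitochondrial marker, because a compound that gathers or disperses mitochondria might alter area and intensity with recruitment unchanged.

Fourth, she should run resting, fully stimulated and partly inhibited wells on at least three plates. For each measure, she can compare conditions by dividing the difference in their well means by the pooled standard deviation between wells.

If nothing resolves the partial response, she should revisit segmentation and try later time points, since some lines recruit more slowly. Otherwise, she should screen with a measure that resolves it, giving priority to intensity and area if they pass.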